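A drug can disturb more than its named target, and your measurement records everything it disturbs. Ranolazine blocks a sodium current that lengthens the heart's electrical pulse, so it ought to shorten that pulse. In mouse heart cells it lengthens it, probably by affecting other currents too.

Streptomycin stops protein synthesis in chloroplasts. Yet it also slows a leaf's removal of a protective pigment, apparently indirectly, although the enzyme responsible is made elsewhere. In both cases, correct knowledge of the target gives a wrong forecast.

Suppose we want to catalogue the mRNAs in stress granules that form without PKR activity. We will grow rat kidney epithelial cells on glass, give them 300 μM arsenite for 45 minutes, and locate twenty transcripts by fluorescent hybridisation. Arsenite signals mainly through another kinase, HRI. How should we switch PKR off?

Any inhibitor we choose will meet the whole cell. Granule assembly, like pigment removal, seems safely outside the target's reach, but like the heart's pulse it has several inputs. A drug touching any of them could cost us the granules we came to study, and we might blame PKR.

The obvious candidate, C16, has this problem. At 5 μM, given an hour before and during arsenite, it leaves few or no granules, although the stress signal, eIF2α phosphorylation, is undiminished. It also moves the nuclear RNA-binding proteins HuR and TIA-1 into the cytoplasm, where they may keep mRNA soluble.

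So deplete PKR genetically. If you need a drug, vary dose and pretreatment time, stain HuR, and divide nuclear by cytoplasmic intensity in each cell. Accept a condition only if PKR is inhibited, that ratio matches vehicle, and endogenous YB-1 staining still shows granules.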